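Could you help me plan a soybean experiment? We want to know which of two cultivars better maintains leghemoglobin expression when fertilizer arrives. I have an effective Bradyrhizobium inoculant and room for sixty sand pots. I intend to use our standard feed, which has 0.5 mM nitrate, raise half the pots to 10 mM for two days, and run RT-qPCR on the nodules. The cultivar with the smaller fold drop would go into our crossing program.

A quick ranking from that design could favor the more sensitive cultivar. Nitrate that permits nodulation can still repress leghemoglobin, so a cultivar that responds strongly to your feed has less left to lose. If both truly fall eightfold, but the feed halves the baseline in just one, that one appears to fall only fourfold.

The essential change is to grow both cultivars on nitrogen-free solution from the day you inoculate. Broughton and Dilworth medium is suitable, and working nodules will provide the nitrogen.

After about four weeks, divide each cultivar into four replicated groups. For two days, give them no nitrate, 0.5 mM KNO₃, 10 mM KNO₃ or 10 mM KCl. Pick all nodules at the same age, since development also alters leghemoglobin expression.

Measure each leghemoglobin gene by itself, because a plentiful, unresponsive transcript could mask the others. Where coding regions are too alike, anchor a primer in an untranslated region. Normalize efficiency-corrected quantities to the geometric mean of two references that stay stable across cultivars and treatments. Ubiquitin and eIF4A are candidates.

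Before ranking, make sure the KCl pots match the untreated ones. Also look for a rise in class 1 phytoglobin transcripts at 10 mM, which helps distinguish regulation from RNA loss.

Rank the cultivars by expression at 0 mM divided by expression at 10 mM. Then find f = 1 − (expression at 0.5 mM / expression at 0 mM) for every gene and cultivar. Using the low dose as the control would multiply each fold drop by (1 − f).

Losses of about one to two thirds are plausible, but that expectation comes from brief exposures in Lotus japonicus, so rely on your own values. Add pots kept on standard feed throughout if its lasting effect matters. Finally, measure fixation before choosing parents, since transcripts alone cannot establish it.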